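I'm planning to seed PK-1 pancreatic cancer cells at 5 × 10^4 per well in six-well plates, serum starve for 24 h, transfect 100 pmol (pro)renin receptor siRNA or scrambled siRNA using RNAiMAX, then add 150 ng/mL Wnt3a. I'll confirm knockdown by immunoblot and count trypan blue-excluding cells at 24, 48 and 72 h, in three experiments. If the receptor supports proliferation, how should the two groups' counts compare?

Let's draw the two wells side by side. Both get the same starvation, lipid, RNA dose and Wnt3a, so the intended difference is just the siRNA sequence.

Could transfection itself slow growth or blunt the Wnt response? It could, especially in sparse, starved cells, and 100 pmol in roughly 2 to 2.5 mL gives a fairly generous 40 to 50 nM. But our scrambled wells carry the same burden, so it should largely cancel. To erase the comparison, it would have to nearly stop the controls growing. That is unlikely with RNAiMAX at ordinary doses, and our time course would show it.

What wouldn't cancel is an off-target effect peculiar to the receptor siRNA, which the immunoblot cannot exclude. It would need to hit growth about as hard as the knockdown does to mislead us. We have no particular reason to expect that, and a second sequence would strengthen the attribution without changing our prediction.

If the receptor supports proliferation, we should count fewer viable cells with receptor siRNA than with scrambled siRNA. The gap should be small or absent at 24 hours, while existing protein turns over, clearer at 48 hours and largest at 72 hours. Starting at about 5,000 cells per cm², the controls have ample room to grow. The knockdown counts may still rise, just more slowly. With knockdown confirmed, that pattern supports a role for the receptor in net cell growth under Wnt3a stimulation, and the design is sound for that comparison.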